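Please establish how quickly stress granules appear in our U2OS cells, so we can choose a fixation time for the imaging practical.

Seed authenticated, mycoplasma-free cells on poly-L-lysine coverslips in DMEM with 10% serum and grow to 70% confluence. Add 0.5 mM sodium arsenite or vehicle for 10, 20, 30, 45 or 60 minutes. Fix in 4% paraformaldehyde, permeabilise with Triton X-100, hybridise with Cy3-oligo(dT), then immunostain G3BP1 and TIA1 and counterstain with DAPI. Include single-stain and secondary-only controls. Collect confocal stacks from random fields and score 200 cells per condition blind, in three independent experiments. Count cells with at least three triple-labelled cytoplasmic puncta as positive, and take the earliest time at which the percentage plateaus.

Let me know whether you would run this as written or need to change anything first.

We need a time at which students will reliably see granules, so let's ask whether anything here could shift the apparent onset. Arsenite at 0.5 mM drives strong eIF2α phosphorylation, stalling translation initiation and releasing messenger RNA from polysomes. As a rough expectation, granules should emerge within 10 to 20 minutes and be widespread by 30 to 45. Our sampling brackets that window, and the 60-minute point lets us see whether the response has levelled off.

Could we be counting the wrong structures? Arsenite also increases processing bodies, but these generally stain poorly for poly(A) and G3BP1, so requiring all three labels should exclude them. TIA1 and poly(A) both give strong nuclear signal, but DAPI and confocal sectioning let us restrict scoring to the cytoplasm. Bleed-through could imitate colocalisation, which the single-stain controls would reveal, while the secondary-only controls cover stray antibody binding. Vehicle wells show whether handling alone causes stress.

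Next we might worry about the staining sequence. Paraformaldehyde crosslinks the granules before Triton can extract their contents, and hybridising first limits the RNA's exposure to nucleases in antibody reagents before the probe binds. Hybridisation can weaken some epitopes, but oligo(dT) needs only mild conditions and these proteins are abundant. A failed stain would also be obvious at the late times, so it is unlikely to give us a plausible but false curve.

Finally, granules fuse as they mature, which lowers their number. However, U2OS cells should still hold well over three at an hour, and we are scoring the percentage of positive cells. Our threshold may miss the smallest early assemblies, and that percentage may plateau while granules are still growing, but clearly visible granules in most cells are what the practical needs.

I would run this as written and take the earliest plateau time. I am fairly confident that the risk of choosing a misleading fixation time is low, because none of these concerns survives the controls and scoring already planned.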